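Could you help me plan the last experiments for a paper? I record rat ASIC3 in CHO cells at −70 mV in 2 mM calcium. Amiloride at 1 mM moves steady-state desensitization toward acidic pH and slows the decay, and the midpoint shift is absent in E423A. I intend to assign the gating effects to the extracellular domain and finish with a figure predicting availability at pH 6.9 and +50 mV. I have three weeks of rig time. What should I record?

Spend most of it measuring that last figure directly. Amiloride's desensitization shift nearly disappears at positive voltage, where pore block weakens. Borrowing the −70 mV value could inflate it about fivefold and predict many available channels where most are desensitized. Drug in the outer pore may hinder desensitization, and it appears to bind even when channels are shut.

1. Interleave control and drug runs at −70 and +50 mV. Use one pipette solution and keep calcium at 2 mM, because lowering calcium greatly enlarges the shift.

2. Start at pH 8, condition for 20 seconds and test at pH 6. Include amiloride only during conditioning. Repeat some points with longer conditioning, since the drug delays equilibration.

3. At +50 mV, be ready to resolve about 0.1 pH units. Use steps of 0.05–0.1 around the control midpoint, including pH 6.9, and keep acidic points in case a large shift remains.

4. Fit normalized peaks to 1/[1 + 10^(n(pH50 − pH))], letting n vary because amiloride makes the curve shallower. Calculate control-minus-drug pH50 at each voltage and compare those differences.

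5. At both voltages, also measure fractional block, the decay time constant and the pH 7 to pH 6 current ratio, which roughly cancels block. Expect the slowing and the increased ratio to persist. Neither can stand in for the midpoint shift.

6. Compare E423A with wild type without drug. This mutation substantially moves the midpoint by itself, so it may disrupt desensitization while amiloride still binds.

7. If time allows, try the pore mutant G445C, which needs coexpression with wild type. A normal baseline with a reduced drug shift is much easier to interpret.

If the voltage and pore-mutant results agree, write that the pore contributes to the shift. Two voltages and a mixed channel population cannot establish the binding site or exclude others.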